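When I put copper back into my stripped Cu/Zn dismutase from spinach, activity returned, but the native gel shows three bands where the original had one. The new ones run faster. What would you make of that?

My best bet is incomplete metallation, especially if you put back only copper. Stripping usually removes zinc too, and copper alone restores much of the activity. Subunits missing metal tend to be more negative and run faster, so a dimer with zero, one or two deficient subunits gives three bands. Residual zinc, or copper in the zinc site, could account for the band at the original position.

To test this, give separate aliquots one equivalent per subunit of ZnSO4, half an equivalent of CuSO4, both, or neither. Leave them overnight at 4 °C in 50 mM acetate, pH 5.5, then run them beside the original and apo proteins, with no EDTA in the gel or buffers. Collapse towards the original band tells you which metal was missing. Stain a duplicate gel with NBT and riboflavin, since copper-free dimers will be inactive, while zinc-deficient ones usually retain some activity.

If the bands persist, the next candidate is oxidation. Copper plus traces of reductant or peroxide damages the histidines and produces more acidic forms. This is irreversible, so start again and remove any ascorbate or thiols before loading. Deamidation gives a similar ladder, but is less likely unless the protein spent a long time warm or alkaline. Intact mass will show oxidation as 16 Da additions, whereas deamidation usually needs peptide mapping.

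For the next batch, keep the stripping cold and brief. If you use EDTA, dialyse it out against buffer containing 0.1 M NaCl, because it clings to the protein and steals added metal. Add one equivalent of zinc per subunit at pH 5.5, then one of copper slowly, leave overnight and dialyse into storage buffer.

If you still get a mixture, separate it by anion exchange with a shallow gradient of 0 to 0.3 M NaCl, and keep the peak that matches the original in mobility and specific activity.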